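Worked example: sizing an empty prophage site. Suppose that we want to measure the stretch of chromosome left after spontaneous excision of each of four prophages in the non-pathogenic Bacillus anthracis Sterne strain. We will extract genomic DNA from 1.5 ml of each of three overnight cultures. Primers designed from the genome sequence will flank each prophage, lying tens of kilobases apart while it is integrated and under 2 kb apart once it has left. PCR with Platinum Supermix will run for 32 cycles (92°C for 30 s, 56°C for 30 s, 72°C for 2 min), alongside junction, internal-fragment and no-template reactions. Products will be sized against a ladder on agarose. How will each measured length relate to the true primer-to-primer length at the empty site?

It helps to put the competing templates side by side. Roughly 100 ng of DNA from a genome of about 5 Mb contains twenty million chromosomes. If, for illustration, one in ten thousand to one in a hundred thousand has lost a given prophage, you start with about 200 to 2,000 empty sites. Thirty-two reasonably efficient cycles give roughly a hundred-million-fold to billion-fold amplification, enough for a visible band. Much rarer excision could leave a blank lane, but would not change the product's length.

The occupied sites are far more numerous, but Taq copies roughly 1 kb per minute. Two minutes is adequate for a product under 2 kb and nowhere near enough for tens of kilobases. Occupied sites therefore give only linear, one-sided extension products, consuming a negligible share of the trillions of primer molecules.

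Non-specific priming deserves a thought, because the true target is rare and the no-template reaction cannot reveal it. However, a false band needs two tolerable priming sites facing each other within about 2 kb. With sequence-designed primers, a small genome, hot-start enzyme and annealing at 56°C, that is unlikely to dominate. To be mistaken for the empty site, the band would also have to fall near the size predicted from the genome, which is less likely still. The junction and internal reactions confirm that the template amplifies, and sequencing a band would settle its identity if the size surprised you.

You should expect each measured length to match the true primer-to-primer length within ordinary agarose accuracy, roughly 5 to 10%, with no systematic bias. That length includes both primers, the intervening flanks and the single restored attachment site. Differences in excision frequency will affect the brightness of the bands rather than their positions.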